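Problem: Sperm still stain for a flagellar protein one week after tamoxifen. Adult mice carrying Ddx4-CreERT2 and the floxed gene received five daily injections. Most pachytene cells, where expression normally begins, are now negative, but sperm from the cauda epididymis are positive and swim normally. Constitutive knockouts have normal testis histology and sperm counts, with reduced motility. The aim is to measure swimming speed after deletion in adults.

Solution: Wait longer. Delayed collection is misleading when deficient spermatocytes die without replacement, leaving cells that escaped deletion to dominate. Here, males that have always lacked the gene make normal numbers of sperm, so deficient cells survive development. The positive sperm simply formed before induction.

Collect about seven to eight weeks after dosing, allowing roughly five weeks for spermatogenesis plus time for epididymal transit and clearance of older sperm. Confirm protein loss in each male's sperm, and compare swimming speed with that of tamoxifen-treated controls as usual.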